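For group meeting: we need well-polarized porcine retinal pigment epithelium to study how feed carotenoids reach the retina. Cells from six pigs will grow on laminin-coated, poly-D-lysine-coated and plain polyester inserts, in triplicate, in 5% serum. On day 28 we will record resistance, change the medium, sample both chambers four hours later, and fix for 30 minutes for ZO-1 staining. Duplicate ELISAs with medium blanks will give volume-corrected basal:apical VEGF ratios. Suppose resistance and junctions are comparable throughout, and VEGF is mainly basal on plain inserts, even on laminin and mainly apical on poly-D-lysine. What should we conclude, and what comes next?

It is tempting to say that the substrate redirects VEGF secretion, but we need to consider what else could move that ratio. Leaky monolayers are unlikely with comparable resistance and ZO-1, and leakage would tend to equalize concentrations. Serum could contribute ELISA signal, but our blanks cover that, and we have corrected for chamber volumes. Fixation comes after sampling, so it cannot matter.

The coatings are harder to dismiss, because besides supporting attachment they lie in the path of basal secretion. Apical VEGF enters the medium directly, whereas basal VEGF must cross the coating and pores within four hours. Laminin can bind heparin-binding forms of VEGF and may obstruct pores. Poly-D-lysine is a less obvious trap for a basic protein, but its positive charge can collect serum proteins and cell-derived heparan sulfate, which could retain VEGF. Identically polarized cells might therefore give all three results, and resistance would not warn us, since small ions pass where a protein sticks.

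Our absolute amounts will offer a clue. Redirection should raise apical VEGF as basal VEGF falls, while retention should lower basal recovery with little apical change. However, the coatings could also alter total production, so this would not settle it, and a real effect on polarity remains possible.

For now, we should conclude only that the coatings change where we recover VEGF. In planning the next step, we should ask which result would actually let us choose an insert. Testing retention would address just one explanation, and excluding it would still not show that four hours of release of a single protein reflects the organization of the cell. We need a separate measure of polarity, and the location of a resident membrane protein provides one that does not depend on recovery from either chamber.

We will therefore section part of each fixed membrane and stain for bestrophin-1, which belongs on the basolateral surface. Dividing basolateral by apical signal, with each corrected for area, gives an index that should exceed one in correctly polarized cells. If coated cultures meet that expectation, their VEGF ratios are no reason to reject them. If the marker is also misplaced, a real defect becomes much more likely. We will select the surface by this index across all six pigs, letting epithelial morphology and culture success decide if the differences are within donor scatter.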